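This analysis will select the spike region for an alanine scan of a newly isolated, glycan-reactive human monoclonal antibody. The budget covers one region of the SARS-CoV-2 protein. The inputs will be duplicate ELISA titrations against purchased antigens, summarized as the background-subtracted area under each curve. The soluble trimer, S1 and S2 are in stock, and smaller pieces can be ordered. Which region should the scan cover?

The usual first move would be to compare S1 with S2 and discard everything within a negative subunit. We will not apply that rule, because an antibody can miss S1 yet bind both the trimer and the N-terminal domain (NTD) that S1 contains. Support for this extends to only one pair of purchased fragments, but a wrong exclusion would waste our entire scan.

We will therefore titrate against NTD and the receptor-binding domain alongside the subunits and trimer, at matched molarity, with direct coating and tag capture. Control antibodies that bind both domain and subunit will verify that each construct is present. Each domain will be scored independently of S1.

For a positive domain, we will remove glycan sites singly. A site becomes a candidate if binding falls below that of the unmutated domain while a conformation-sensitive control still binds. We will retest candidates in the soluble trimer, since fragment and trimer can disagree. We will also run competition with mapped antibodies, since knockouts can act indirectly.

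The scan will go to a domain only when trimer knockouts and competition both support it.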